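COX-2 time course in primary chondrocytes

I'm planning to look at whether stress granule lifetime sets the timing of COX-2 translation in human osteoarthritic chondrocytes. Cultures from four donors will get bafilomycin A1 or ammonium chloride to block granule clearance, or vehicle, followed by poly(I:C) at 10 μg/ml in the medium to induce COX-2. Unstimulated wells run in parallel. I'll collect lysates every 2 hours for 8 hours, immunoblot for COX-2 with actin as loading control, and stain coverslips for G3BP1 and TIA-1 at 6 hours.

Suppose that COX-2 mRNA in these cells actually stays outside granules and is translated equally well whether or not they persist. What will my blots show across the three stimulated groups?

If granules have no hold on COX-2 mRNA, the three groups should match, provided that they are induced equally. Could the drugs interfere with induction itself? Poly(I:C) added to the medium signals mainly through TLR3, which needs acidified endosomes to bind double-stranded RNA. Bafilomycin A1 stops the proton pump, and ammonium chloride neutralises the same compartments. Both are present before the stimulus, so the action that blocks granule clearance also blocks the receptor. Cytosolic MDA5 and RIG-I are unlikely to compensate much without transfection.

The resulting loss of protein could look just like translational arrest, and agreement between the drugs would be no reassurance. Measure COX-2 mRNA in every group, and consider switching to interleukin-1β, which signals from the cell surface, checking that induction is then equal.

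As designed, expect COX-2 to rise over roughly 4 to 8 hours with vehicle, but to be much weaker or absent with either drug, with actin unchanged, even though granules play no part.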